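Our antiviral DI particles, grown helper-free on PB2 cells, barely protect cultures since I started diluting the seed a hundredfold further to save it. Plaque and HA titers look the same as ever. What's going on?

The extra dilution is the likeliest cause. Your cells supply PB2, so particles lacking the DI segment should still grow and count in plaque and HA titers, without protecting.

1. Low input probably let those particles multiply, since coinfection is what restores the segment. It can also lose other protective defective particles. Return to the old dilution, using the original seed. To check, compare junction-specific RT-qPCR copies relative to segments 5 and 8 in old and new lots. A lower ratio suggests segment loss.
2. If you now harvest later, particles may be losing activity at 37°C, though steady plaque titers argue against it. Harvest before the monolayer lifts.
3. The assay may have drifted. If an old lot also fails, replace the cells and challenge aliquot.

To separate these, grow the old, tenfold and hundredfold dilutions together, harvest each at two times, and test protection beside an old lot. To save seed, expand one vial at the old dilution into a working bank and confirm that it protects.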